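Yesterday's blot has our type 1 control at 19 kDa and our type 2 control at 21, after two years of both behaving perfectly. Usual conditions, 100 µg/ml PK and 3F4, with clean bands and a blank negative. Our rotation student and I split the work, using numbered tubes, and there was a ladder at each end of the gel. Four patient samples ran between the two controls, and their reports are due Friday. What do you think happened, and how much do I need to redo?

Most likely the blot is mirrored, through a flipped gel, membrane or image, or reversed loading. With a ladder and a control at each end, it would look normal backwards. The other good possibility is that the control tubes were swapped or the numbering was misread at handover. A digestion fault wouldn't neatly exchange the two sizes.

The difference matters because a mirrored blot also reverses your four patients, and a numbering error could affect any of them. Compare the membrane and raw image with the loading sheet, looking for anything asymmetric, such as a cut corner or the negative lane. Then you and the student should each write down your tube key independently and compare them with the tubes.

If an independent mark proves that only the image was flipped, correct and document it, and nothing needs repeating. Otherwise, I'd redigest all four patients and the controls from the original labelled homogenates and run one new gel, which takes a day or two. Rerunning the old digests would preserve any tube mix-up. Go back to tissue only if the homogenates shared the doubtful numbering.

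Start today and hold the reports until the controls read correctly. This time, put the ladder on one side only, clip a membrane corner, and have the tube order witnessed.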